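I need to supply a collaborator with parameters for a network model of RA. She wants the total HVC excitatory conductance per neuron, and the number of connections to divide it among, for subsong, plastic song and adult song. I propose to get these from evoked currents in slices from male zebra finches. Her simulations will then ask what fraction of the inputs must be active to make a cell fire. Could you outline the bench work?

Choose your cutting plane by direct comparison before collecting any parameters. Both values come from the maximal current, which may be smaller in conventional straight parasagittal slices than in slices tilted by 26°. Any shortfall would give her model cells too little drive and too few connections, and there is no known factor to correct it afterward.

For the comparison, get a few males of identical age. Don't pool stages, as the maximum more than doubles between subsong and plastic song and drops again in adults. Bisect each brain along the midline, leaving one side for a straight cut and gluing the other dorsal side down onto a 26° ramp. Reverse the sides and the cutting order in successive birds. Section at 300 µm and keep the slice showing the most HVC fibers and the most RA, which should exceed 600 µm across.

Clamp at −70 mV in a bath containing 50 µM picrotoxin, 4 mM calcium and 4 mM magnesium. Stimulate roughly 1 mm dorsal to RA, always using the same routine to find the pair with the biggest response. Discard currents that don't rise smoothly, as they may include indirect input. Average the evenly sized successes at 25–75% failures for the single-fiber value. Call a response maximal once raising the stimulus more than threefold leaves it unchanged. Expect wide scatter, and patch several cells in every slice.

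If tilted slices repeatedly give higher maxima with comparable single-fiber values, they recruit more inputs and are the ones to use. If not, check which way you tilted, and then go with the plane that does better, or either in a tie.

Record all three stages in that one plane. For conductance, divide each maximal current by the driving force, meaning the holding potential minus the reversal potential. For connection number, divide the maximal current by that age's mean single-fiber current, which assumes the inputs add linearly. Send her both distributions for each stage, to enter as lower bounds.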